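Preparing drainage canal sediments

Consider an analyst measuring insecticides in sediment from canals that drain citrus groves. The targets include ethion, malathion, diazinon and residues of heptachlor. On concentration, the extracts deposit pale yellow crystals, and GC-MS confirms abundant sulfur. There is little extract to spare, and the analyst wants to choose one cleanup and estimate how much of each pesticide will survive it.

Select copper by particle size, using high-purity granules of 10–40 mesh. Copper's reputation for destroying these four pesticides comes from fine powder, and applying it to granules can understate recovery by tens of percentage points. A sensible starting estimate in solvent is 85–90% for all four. Ranking them by reactivity exaggerates their differences, while switching to tetrabutylammonium sulfite adds labor without being gentler overall.

Lower surface area is the probable reason, although washing and temperature may also matter. The granules should therefore be activated with concentrated hydrochloric acid and rinsed three times each in ultrapure water, methanol and dichloromethane, in that order. Add half-teaspoon portions until fresh metal keeps its color, refrigerate overnight, and add more if darkening resumes.

Support for this estimate is narrow and does not extend to real sediment. Verify it with triplicate spiked extracts, subtracting native residues. Recovery is 100 times the treated response divided by the untreated response, each normalized to an internal standard added after cleanup. Include a treated blank and confirm that the sulfur peak disappears.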